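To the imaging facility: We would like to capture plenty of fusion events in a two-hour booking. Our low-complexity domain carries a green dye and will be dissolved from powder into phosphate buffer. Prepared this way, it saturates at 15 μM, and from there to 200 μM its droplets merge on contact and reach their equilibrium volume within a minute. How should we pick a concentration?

Reply: With anything that self-associates, I first ask whether heavier loading could suppress the behaviour you want. The TDP-43 domain, dissolved directly at high concentration, can stall as tiny droplets that will not fuse, and can even look clearer. That requires growth to arrest before equilibrium. Your droplets equilibrate and merge throughout the stated range, with the very preparation you will bring.

The ordinary rule therefore holds, and droplet volume fraction rises in proportion to the excess over saturation. Use a generous amount, say 150 μM, which gives nine times the droplet volume of 30 μM, and start recording.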